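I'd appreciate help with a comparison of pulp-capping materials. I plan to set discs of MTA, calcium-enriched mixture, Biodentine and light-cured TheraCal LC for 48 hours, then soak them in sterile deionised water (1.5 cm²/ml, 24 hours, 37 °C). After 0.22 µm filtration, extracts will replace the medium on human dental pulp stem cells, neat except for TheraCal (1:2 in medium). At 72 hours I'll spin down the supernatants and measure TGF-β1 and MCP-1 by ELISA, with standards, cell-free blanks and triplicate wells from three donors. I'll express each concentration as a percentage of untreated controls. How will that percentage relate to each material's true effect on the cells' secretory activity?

A supernatant concentration reflects both how much each cell secretes and how many cells survive, so unequal toxicity could masquerade as altered secretion. These cements release calcium hydroxide, and unbuffered extracts can reach roughly pH 11 to 12, which makes that a serious concern. Normalising to viable cells would ordinarily help, but there is a larger problem first.

Your extracts are made in deionised water, and three of them replace the medium neat. Dissolved cement will supply at most a few tens of mOsm/kg, against about 290 in medium, with no nutrients or serum. Cells given MTA, calcium-enriched mixture or Biodentine extract will swell and die within minutes to hours, whatever the material's merits. TheraCal wells, assuming 1:2 means equal parts, get half-strength medium at roughly 150 mOsm/kg. That is stressful, but many cells may survive and secrete. If your medium contains serum, it will also contribute TGF-β1 to the TheraCal and control wells only. Matched cell-free blanks can correct that background, but they cannot reveal the cell death.

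The percentages will therefore bear essentially no relation to the materials' true effects on secretion. Expect the three neat extracts to read very low, apart from cytokine released by lysis, and TheraCal to look better simply because it came with medium. Instead, extract the discs in culture medium, check pH and osmolality, and test the same dilution series for all four against medium incubated without a disc. Then subtract matched blanks, measure viable cell number at 72 hours and compare secretion per viable cell at dilutions that preserve viability.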